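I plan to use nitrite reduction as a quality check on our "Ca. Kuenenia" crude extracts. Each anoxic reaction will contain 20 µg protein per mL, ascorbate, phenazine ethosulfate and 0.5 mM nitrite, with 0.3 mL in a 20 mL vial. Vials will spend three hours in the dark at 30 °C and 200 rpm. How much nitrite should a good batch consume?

Before giving you a number, I notice that your vials will be moving. A benchmark belongs to the handling under which it was obtained, and even a change that ought to help can shift it, since physical treatments seldom do just one thing.

Your 200 rpm should speed the escape of NO, so one might predict a higher rate, as with a larger headspace. Yet shaken Kuenenia assays have been found less active than static ones. That rests on limited evidence and has no established explanation, so I can't predict the shortfall at your speed. Expect a reading on the low side, which could lead you to discard a sound batch.

Keep your vials and volume, but incubate without shaking. Diffusion should clear NO from that shallow liquid within minutes, and static reactions can stay linear for four hours. Sample hourly and subtract an enzyme-free blank. With the vials at rest, expect roughly 50 µM per hour, or 150 µM over your three hours, which corresponds to about 0.7 nkat/mg.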